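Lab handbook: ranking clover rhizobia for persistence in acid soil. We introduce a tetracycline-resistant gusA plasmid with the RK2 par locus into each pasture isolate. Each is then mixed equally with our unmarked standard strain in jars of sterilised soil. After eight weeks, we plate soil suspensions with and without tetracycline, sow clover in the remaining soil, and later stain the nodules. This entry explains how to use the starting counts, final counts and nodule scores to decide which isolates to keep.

1. **Measure plasmid retention for every isolate alone in the test soil.** At eight weeks, plate without antibiotic and patch at least 100 colonies onto tetracycline. The fraction that grows is r. Some wild isolates lose plasmids despite par, and subtraction assigns their plasmid-free cells to the standard. An equally persistent isolate then gets an index of r/(2−r), only one third at half retention.

2. **Run the same test after about 20 generations in antibiotic-free broth.** This gives early warning, although the value may not apply to soil. Normal growth and stability in a laboratory strain do not exclude loss.

3. **Where loss appears, identify sensitive colonies from the mixed jars.** Use strain-specific PCR or genomic fingerprinting, and add the isolate's portion of the sensitive population to its resistant count. Patching cannot do this, because both the standard and plasmid-free cells fail on tetracycline.

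4. **If typing is unavailable, divide the resistant count by the soil value of r.** Do this before subtracting from the total, since both strains' counts are wrong. The result is approximate. Most isolates will have r near 1 and need no adjustment.

5. **Rank by [p/(1−p)]/[p₀/(1−p₀)].** Here p and p₀ are the isolate's corrected final and starting shares, so uneven starting mixtures are allowed for.

6. **Compare with nodules, including those on clover sown in single-isolate jars.** Patchy or absent staining in those controls warns of loss. In mixed jars, unstained nodules need typing because our standard has no stain marker. High occupancy with low soil counts is suspicious, though persistence and nodulation can truly differ.

7. **Repeat badly affected isolates with a chromosomal marker.** Validate the new derivative against its parent. Competing the plasmid-bearing version against the parent would confound loss with fitness cost.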